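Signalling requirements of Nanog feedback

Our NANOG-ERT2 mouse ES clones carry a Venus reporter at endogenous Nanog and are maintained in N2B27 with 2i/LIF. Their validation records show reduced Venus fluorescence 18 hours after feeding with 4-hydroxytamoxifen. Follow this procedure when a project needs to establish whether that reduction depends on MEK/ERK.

1. Make serum/LIF with 1 µM PD0325901 alone the deciding condition. It keeps phosphorylated ERK (pERK) down for 24 hours. In 2i, CHIR99021 allows pERK back from about hour eight, even in uninduced cells, so the validation records cannot establish independence.

2. Include serum/LIF with vehicle, 3 µM CHIR99021 and both inhibitors, plus maintenance medium, to separate each drug's contribution. Allow two passages for adaptation.

3. Blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, loading PD0325901 and 2i samples together. Other groups' findings conflict, so each clone needs checking.

4. Run induced and uninduced wells per medium in biological triplicate, because starting NANOG levels differ. At 18 hours, calculate 1 − (induced/uninduced) from background-subtracted Venus medians.

5. Verify induction in every medium, since weak inducers and Nanog-low cells barely repress anyway.

6. Report dependence when repression is lost under continuous suppression but retained where pERK recovers. Confirm with 2 µM SU5402 without CHIR99021, which blocks the pathway upstream at the FGF receptor.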